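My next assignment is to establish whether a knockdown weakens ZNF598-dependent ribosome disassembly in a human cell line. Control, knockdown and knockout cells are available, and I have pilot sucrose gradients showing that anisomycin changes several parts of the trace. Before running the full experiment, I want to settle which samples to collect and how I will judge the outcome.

I should decide what complete loss looks like before picking peaks. It would be easy to expect the halfmers to vanish, but they survive ZNF598 deletion. Waiting for them to go could make me reject a good knockdown. Normalising them to the knockout would not help, because I might be dividing by almost nothing. I will record them outside the score.

The response that does depend on ZNF598 is a fall in polysomes with a rise in both 60S and 80S. A simple picture of splitting would make me overlook 80S, yet it belongs there.

I therefore need all three cultures with and without anisomycin, starting near 500 nM and choosing the time that best separates control from knockout. For each readout, Δ will be its stressed minus unstressed fraction of ribosomal absorbance. My inhibition estimate is 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout), averaged over readouts whose denominator stands well above biological noise.

These directions rest on a single neuroblastoma line, so my own controls must reproduce them before I trust the average.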